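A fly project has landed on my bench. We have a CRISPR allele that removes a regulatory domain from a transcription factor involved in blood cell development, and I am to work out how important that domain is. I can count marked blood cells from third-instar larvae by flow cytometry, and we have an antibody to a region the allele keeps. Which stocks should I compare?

Most people would just compare homozygotes with wild type, but dose could differ too. Removing CRD1 from Pax5 doubles or triples that protein in mouse pro-B cells, and over a null the level falls while the defect deepens. Flies may differ, so I'll stain stage-matched cells first. Unchanged protein means homozygotes suffice. If it's roughly doubled or more, I'll phenotype deletion-over-null beside homozygotes, null heterozygotes and wild type. Excess protein might compensate, yet a single copy might exaggerate the defect, so I'll then report both doses with their protein levels.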